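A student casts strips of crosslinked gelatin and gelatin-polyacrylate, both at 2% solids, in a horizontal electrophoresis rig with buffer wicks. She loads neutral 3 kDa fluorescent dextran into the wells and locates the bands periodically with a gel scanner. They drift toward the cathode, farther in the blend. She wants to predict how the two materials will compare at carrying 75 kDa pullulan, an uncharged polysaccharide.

**1. Why might her bands give the wrong prediction?**

Each network treats molecular size differently, so hindrance need not cancel between strips. A large neutral molecule may travel about half as fast as a small one in gelatin, yet outrun it in the anionic blend. She could underestimate the blend's advantage roughly threefold.

**2. What should she measure?**

She should run 3, 10 and 70 kDa dextrans in at least three strips of each material, using the intended buffer. Each strip's current, resistance and length give E = IR/L. Scans over equal powered and unpowered intervals give μ = (v_on − v_off)/E. The ratio at 70 kDa is her best guide to the pullulan.

**3. When could she keep her original ratio?**

Define S for each material as μ at 70 kDa divided by μ at 3 kDa. Then ratio_70 = ratio_3 × S_blend/S_gelatin, so she can keep it if the S values match within error. Support for opposing size trends is slim and varies among laboratories, which is why she must measure S herself.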